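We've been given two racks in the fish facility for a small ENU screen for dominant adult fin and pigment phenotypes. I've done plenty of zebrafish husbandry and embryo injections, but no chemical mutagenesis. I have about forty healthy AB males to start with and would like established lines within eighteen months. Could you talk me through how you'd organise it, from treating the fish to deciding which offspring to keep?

I'd mutagenise spermatogonia, outcross, and screen the F1 as adults.

- Months 1 to 2: Give your thirty best breeders four weekly, one-hour baths in 3 mM ENU, buffered with 10 mM sodium phosphate at pH 6.5 and about 21°C. Start with six fish to check survival. Startled fish die easily, so recover them in cool, dark, quiet water with about 10 mg/L tricaine.
- Months 3 to 4: Wait four weeks after the last dose and discard the first clutches, since early offspring are often mosaic. Outcross to AB females, recording each father. Crosses to golden or albino testers should give roughly one mutant per 500 to 1,000 embryos.
- Months 4 to 11: Raise 2,000 to 3,000 F1 in batches, screening at three months. Expect a handful of mutants.
- Months 8 to 18: Outcross candidates, raise forty offspring each, and confirm for another generation.

Keep vigorous fish with symmetrical phenotypes, since one-sided defects usually reflect injury or mosaicism. Favour lines with about half their offspring affected, and freeze sperm early. Similar mutants from one father may share an allele. Reserve a third of your tanks for these crosses.

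ENU is a potent carcinogen, so arrange animal and safety approval and hands-on training now. Work in a fume hood and inactivate baths and rinses with alkaline thiosulfate.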